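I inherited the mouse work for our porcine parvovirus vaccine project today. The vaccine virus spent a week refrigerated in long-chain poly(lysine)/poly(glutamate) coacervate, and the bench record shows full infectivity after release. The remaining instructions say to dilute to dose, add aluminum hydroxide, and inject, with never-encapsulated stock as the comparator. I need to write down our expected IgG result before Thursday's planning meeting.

Nothing in these instructions takes the polymers out. I could hope that poly(lysine) adds some adjuvant activity, but interference is the better bet, whether through covered epitopes or competition for aluminum hydroxide. Cold storage and a good infectivity result exclude neither. I will write, "Lower IgG than the comparator, size unknown," since the evidence is too slim to support a number or a mechanism. To check, I will match antigen and alum doses, add free-virus groups in release solution with and without polymers, and compare geometric mean titers against native virus.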